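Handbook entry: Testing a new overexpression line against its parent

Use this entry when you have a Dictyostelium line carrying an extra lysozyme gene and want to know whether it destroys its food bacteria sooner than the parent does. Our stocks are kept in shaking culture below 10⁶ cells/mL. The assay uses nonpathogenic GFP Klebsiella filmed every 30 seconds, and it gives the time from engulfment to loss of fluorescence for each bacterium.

1. Slow the parent first. Sparse cells can destroy Klebsiella within 3–5 minutes, leaving little room to see improvement.
2. Assay the parent alone at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL. Denser growth can slow destruction severalfold, but the evidence is narrow, so check your strain.
3. Fix the lowest density giving a median of 15–20 minutes with normal movement and feeding, because the cells must remain healthy.
4. Harvest both lines at that density every time, since a denser parent would make the new line look falsely fast.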